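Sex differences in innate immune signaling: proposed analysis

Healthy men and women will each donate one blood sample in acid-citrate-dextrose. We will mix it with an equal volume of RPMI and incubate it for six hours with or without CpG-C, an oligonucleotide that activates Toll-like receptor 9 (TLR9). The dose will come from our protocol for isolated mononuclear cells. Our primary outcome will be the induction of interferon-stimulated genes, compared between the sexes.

Confirm that CpG-C induces interferon genes in our blood cultures before recruiting the cohort. It does so in isolated mononuclear cells, but in healthy adult blood under the proposed conditions it induces mainly inflammatory genes, with no evident interferon signature. We would risk comparing two baselines and concluding that sex makes no difference. Laboratories differ on this result, so our own pilot will decide.

Three healthy donors will each supply blood and matched mononuclear cells. Both preparations will receive three CpG-C doses, medium alone, or R848, a small-molecule TLR7/8 agonist that induces interferon genes in such blood. At six hours we will measure IFIT1 and MX1 by quantitative PCR, scoring the inflammatory gene IL1B separately. Induction means at least twice the donor's medium-only level.

Failure of R848 in blood will halt the work until the assay is fixed. Failure of CpG-C in both preparations will prompt checks of reagent, dose and delivery. If CpG-C induces interferon genes in blood, we will adopt an effective dose. If only isolated cells respond, we will try those first for the cohort.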